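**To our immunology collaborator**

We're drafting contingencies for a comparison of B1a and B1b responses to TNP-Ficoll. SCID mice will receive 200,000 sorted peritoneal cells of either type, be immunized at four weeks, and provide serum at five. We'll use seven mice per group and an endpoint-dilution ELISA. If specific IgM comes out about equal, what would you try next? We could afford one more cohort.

**Reply**

Before enlarging the groups, I'd question whether they are still different by the time you sample them. Cells sorted once and left for weeks may change their markers or their proportions. When two groups converge like that, extra replicates only measure the diluted contrast more precisely.

In these transfers, the B1a animals can end up hosting both subsets, while the B1b animals mostly keep theirs. Nobody has settled whether CD5 is lost or contaminants take over. Either way, a tie could reflect CD5-negative cells working in both groups, and you'd wrongly call the subsets equivalent. The evidence is modest and inconsistent between labs, so verify it in your hands.

Ideally starting with the first cohort, pair each serum with a counted lavage. Identify B1 cells without CD5, then split them using a CD5 staining control and intact wild-type cells. Calculate both subset numbers for every mouse, and plot TNP-specific IgM against each rather than normalizing to all B cells. If the B1a recipients are mixed, base your interpretation on those plots.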